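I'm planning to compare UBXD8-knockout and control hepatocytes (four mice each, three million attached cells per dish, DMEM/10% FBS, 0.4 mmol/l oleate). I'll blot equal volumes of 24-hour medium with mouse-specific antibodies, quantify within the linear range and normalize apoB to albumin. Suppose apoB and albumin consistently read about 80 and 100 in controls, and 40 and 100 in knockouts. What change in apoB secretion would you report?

Let's start with the ratios: controls give 80/100, or 0.8, and knockouts give 40/100, or 0.4. Then we ask whether anything besides secretion could produce that difference.

The serum puts abundant bovine albumin, and some bovine apoB, into every dish. If our antibody saw that albumin, we would get a constant signal whatever the cells did. But the antibodies are mouse-specific, so both readings should come from the hepatocytes, which a lane of unused medium can confirm. Bovine albumin could still compete with mouse albumin during transfer, but each lane carries the same amount and we are working within the linear range.

Next, could the denominator hide a difference between the cultures? For cell loss to explain the result, we would need half as many functioning knockout cells, each secreting twice as much albumin. We have equal attached cell numbers, the same oleate and collection time, and equal loaded volumes, so that coincidence is implausible. The raw apoB signal also halves, meaning normalization hasn't created the effect, and unchanged albumin argues against a general secretory failure.

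We would report about a 50% reduction in albumin-normalized apoB secretion from UBXD8-knockout hepatocytes, measured as net accumulation in the medium over 24 hours with 0.4 mmol/l oleate, with four mice per genotype. We should specify whether we quantified apoB100, apoB48 or both, since mouse hepatocytes secrete both forms.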